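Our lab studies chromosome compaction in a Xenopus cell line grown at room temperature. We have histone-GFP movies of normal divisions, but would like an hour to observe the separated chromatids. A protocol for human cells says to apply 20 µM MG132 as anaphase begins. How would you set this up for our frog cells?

Measure the drug's lag in your line first. Dosing at onset suits human U2OS and RPE1 cells, but Drosophila S2 cells appear to need about 30–60 minutes of lead, so borrowed timing may miss entirely. Mark many metaphases, add MG132 to 20 µM and film them all. Plot each outcome against onset time minus addition time. Look for lasting anaphase arrest between the early normal exits and the point when cells stop separating. If that window is near zero, dose individual cells at onset. Otherwise, dose a cohort and keep those separating within it.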